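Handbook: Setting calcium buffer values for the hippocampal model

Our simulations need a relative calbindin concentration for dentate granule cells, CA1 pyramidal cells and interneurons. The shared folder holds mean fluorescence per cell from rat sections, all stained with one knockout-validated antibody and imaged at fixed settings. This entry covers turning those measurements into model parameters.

The usual approach scales concentration to brightness, but a specific antibody can still understate one cell type, perhaps because its epitope is masked there.

1. Co-stain with a calbindin antibody from another host, preferably against another epitope, because knockout validation does not test relative levels.
2. Divide each cell's background-subtracted intensity by that channel's field median, so the antibodies can be compared.
3. Accept differences between types only when both antibodies agree in direction and disagree little relative to the effect, since even ranks can mislead.
4. Seek independent protein measurements before fixing concentrations, because agreement does not prove linearity.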